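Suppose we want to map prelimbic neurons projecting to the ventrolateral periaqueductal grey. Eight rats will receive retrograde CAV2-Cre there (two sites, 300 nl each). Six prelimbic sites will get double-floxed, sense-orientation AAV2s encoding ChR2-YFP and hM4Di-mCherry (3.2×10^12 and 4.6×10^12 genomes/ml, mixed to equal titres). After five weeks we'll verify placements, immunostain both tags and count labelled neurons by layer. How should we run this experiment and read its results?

We first need to ask whether these vectors will express without Cre. With inverted cassettes, leak would usually be faint and sparse. Ours, however, are in the sense orientation, so expression without Cre is their normal state, and Cre will flip them off. As written, we would label transduced neurons around all six prelimbic sites whatever their targets, while the projection neurons that took up CAV2-Cre would be dark or dim. Our layer counts would mainly describe viral spread and tropism, and neither correct placements nor agreement between the tags would rescue them.

We should therefore check the plasmid maps before surgery and, if they really are sense-oriented, replace both vectors with double-floxed inverted (DIO or FLEX) versions. We can then keep the planned injections and five-week interval, adding a few rats without CAV2-Cre, stained identically, which should show almost no labelled somata. Only with these Cre-on vectors can we read the counts as the laminar distribution of prelimbic neurons projecting to the injected periaqueductal grey.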